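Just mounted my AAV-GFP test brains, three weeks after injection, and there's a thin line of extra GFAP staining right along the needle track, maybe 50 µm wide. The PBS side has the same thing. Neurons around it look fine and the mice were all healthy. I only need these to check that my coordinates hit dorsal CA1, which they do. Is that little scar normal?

Yes, that's normal. Astrocytes react wherever a needle passes through the brain, and a thin GFAP-positive line is just what you'd expect at three weeks. The matching line on the PBS side shows that it comes from the needle rather than the virus or GFP. It usually fades over the following weeks to months, though a faint trace often stays.

Your coordinates hit dorsal CA1 and the neurons look healthy, so go ahead with the same settings. While the slides are fresh, save an image showing the track and GFP together, and note the coordinates, volume, injection rate and the mice's age with it. The scar is a handy marker of your trajectory, and that image will be a good reference for later surgeries.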